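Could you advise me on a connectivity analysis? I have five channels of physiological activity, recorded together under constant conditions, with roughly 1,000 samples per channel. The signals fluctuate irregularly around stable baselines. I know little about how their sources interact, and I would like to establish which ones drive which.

The standard route, partial directed coherence with phase-shuffled surrogates, can certify false links all over a network when only a few couplings are nonlinear. Also run partial mutual information on mixed embedding (PMIME), which finds drivers by successively selecting the lags most informative about each channel's future. If the linear network is much denser and disagrees sharply, distrust all of it. However, PMIME can fail on frequency-specific coupling, so disagreement alone settles nothing. Findings vary between groups, so test both on matched simulations with known linear, quadratic and band-limited links.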